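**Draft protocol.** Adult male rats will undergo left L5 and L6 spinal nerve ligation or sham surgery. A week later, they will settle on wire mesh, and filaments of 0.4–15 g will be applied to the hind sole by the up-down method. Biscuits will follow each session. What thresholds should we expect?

**Comments.** An inherited force range can make a responsive animal look numb, if the thresholds of interest lie beyond it. That happens on the chins of rats eating from the hand, which average 16–32 g and require filaments to 40 g. There, a postoperative rise on the uninjured side can also masquerade as hypersensitivity.

You, however, are testing resting rats' paws after the very injury for which this series is standard. Expect ligated paws to withdraw at a few grams, with shams near the top.

1. Let the rats settle until exploration stops.
2. Start at 2 g, stepping down after withdrawal and up otherwise.
3. Keep the 15 g cutoff, and compare with shams as usual.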